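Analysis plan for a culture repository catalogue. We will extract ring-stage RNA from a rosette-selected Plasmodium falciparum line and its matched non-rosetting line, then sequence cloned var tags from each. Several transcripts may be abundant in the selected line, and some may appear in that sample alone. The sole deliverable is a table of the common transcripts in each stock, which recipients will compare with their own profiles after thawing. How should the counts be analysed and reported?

Tag counts arise by sampling a limited number of clones from a pool of amplified transcripts. Common transcripts turn up repeatedly, while rare ones may be missed altogether.

Trouble comes when such counts are used to name the rosetting adhesin. As is known from one cultured line, a transcript detected only in rosetting parasites can encode a widely displayed protein while another variant mediates rosetting. Naming an adhesin therefore requires testing every abundant, enriched variant for erythrocyte binding and rosette disruption.

Our table, however, serves only to describe what each stock transcribes. It assigns no function and will be equally correct whichever variant holds the rosettes together, so profiling is sufficient.

We will group the tags by sequence, count the clones in each group and divide by the total sequenced for that line. Counts, totals and proportions will appear side by side. A zero will be reported as "not detected", since a small sample cannot establish absence. We will publish the ranked table on that basis, without making proteins or antibodies.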